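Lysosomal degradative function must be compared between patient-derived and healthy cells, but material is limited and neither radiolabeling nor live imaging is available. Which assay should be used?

Use a DQ-BSA assay with a fixed-cell endpoint. The probe fluoresces when lysosomal proteases digest it, so it measures degradation in intact cells and needs only a few thousand per well.

Seed 5,000 to 10,000 cells per well in a 96-well imaging plate, in triplicate, matching passage and density. Load 10 µg/mL DQ-Red BSA for 2 hours alongside a fixable dextran in another color, then wash and chase for 2 to 4 hours. The dextran matters because reduced uptake otherwise looks like poor degradation. For each line, include a well with 100 nM bafilomycin A1, added an hour before loading and kept throughout, to define background.

Fix in 4% paraformaldehyde for 15 minutes, stain nuclei without permeabilizing, and image promptly at identical settings. Report DQ-BSA relative to dextran for at least 100 cells per condition across three independent experiments, ideally with several donors or an isogenic control. Pilot the timing on healthy cells first, since a plateaued signal can hide a partial defect.

A normal result covers only bulk cargo in the cells tested, and some defects may depend on entry route or appear only after differentiation. Before calling degradation intact, follow ligand-induced loss of two receptors with different routes, such as EGFR and a lipid raft receptor, ideally in the affected cell type.

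Flow cytometry with DQ-BSA and dextran is better for suspension cells. If only frozen material exists, use a fluorogenic cathepsin assay or a cathepsin D maturation blot, although both are less direct and lysate activity assays miss acidification defects.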